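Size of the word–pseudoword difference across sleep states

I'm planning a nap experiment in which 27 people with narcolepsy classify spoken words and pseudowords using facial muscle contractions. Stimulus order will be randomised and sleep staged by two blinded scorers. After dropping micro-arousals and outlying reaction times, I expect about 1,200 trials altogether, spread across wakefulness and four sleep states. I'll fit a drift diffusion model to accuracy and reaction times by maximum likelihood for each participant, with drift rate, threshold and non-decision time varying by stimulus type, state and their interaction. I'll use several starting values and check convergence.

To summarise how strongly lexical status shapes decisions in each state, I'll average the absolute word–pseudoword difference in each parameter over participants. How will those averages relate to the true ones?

Dividing 1,200 trials among 27 participants, five states and two stimulus types leaves about 4.4 trials per cell, each supporting three parameters. Some cells will be empty and many will contain no errors, leaving drift and threshold poorly constrained. Multiple starts and convergence checks cannot supply the missing information.

Fitting noise would partly cancel in an average of signed differences, but taking absolute values first makes every error contribute positively when the true difference is zero. For roughly normal errors, that floor is 0.8 times the standard error of the difference.

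As a rough estimate, with unit diffusion noise and decision times near 0.7 seconds, drift uncertainty per cell is 1/√(4.4 × 0.7), or about 0.6. The word–pseudoword difference then has a standard error near 0.8. A true difference of zero would average about 0.65, and one of 0.3 about 0.7. True differences would need to exceed roughly 1, comparable to a typical drift itself, before the inflation became minor. Estimating the other parameters simultaneously makes this worse, and adding participants does not lower the floor.

The averages will therefore systematically overstate the true absolute differences in all three parameters, probably severalfold where effects are small. States with the fewest or noisiest trials will tend to appear most lexically sensitive, so even their ranking may mislead. A better approach is a hierarchical model estimating each state's signed mean difference and between-participant spread, with any magnitude summary compared against refits after shuffling stimulus labels within participant and state.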